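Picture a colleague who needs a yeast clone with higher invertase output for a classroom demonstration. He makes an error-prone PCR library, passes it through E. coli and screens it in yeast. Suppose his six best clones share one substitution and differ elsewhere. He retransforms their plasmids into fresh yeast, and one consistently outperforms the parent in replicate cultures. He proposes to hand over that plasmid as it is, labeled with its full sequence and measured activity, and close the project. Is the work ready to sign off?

Yes, it is ready. A substitution found in every winner causes trouble when someone takes its recurrence as proof that it produced the improvement. Such a change can be widespread in an error-prone PCR library before screening and contribute little, which matters when the next step is to explain the gain or to move chosen mutations into another construct.

Here the product is the whole plasmid. The class needs yeast with more invertase activity, and the label makes no claim about any one residue. His retest addresses exactly that need. Moving the plasmid into fresh cells separates its effect from peculiarities of the original colony, and replicate cultures alongside the parent show that the advantage is repeatable.

Whether the shared substitution supplies all of that advantage or none of it, he would choose the same plasmid and it would perform just as well. No further sequencing or construction is called for. He should freeze a stock, file the sequence and activity data, and give the clone to the teaching staff.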